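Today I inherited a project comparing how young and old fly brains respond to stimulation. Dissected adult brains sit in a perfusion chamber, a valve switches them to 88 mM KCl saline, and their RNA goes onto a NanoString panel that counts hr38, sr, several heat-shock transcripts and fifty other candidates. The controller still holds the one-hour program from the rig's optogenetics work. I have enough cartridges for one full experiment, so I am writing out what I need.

The detail that matters is the one-hour program, which stayed when the stimulus changed from light to potassium. KCl depolarizes neurons promptly, yet activity genes follow more slowly than after optogenetic firing. At an hour I would expect hr38 counts around two and a half times baseline, sr up by only half, and stress transcripts making up most of the response. Counting molecules directly cannot recover mRNA that has yet to accumulate. My age comparison could become mostly a comparison of stress.

I will reset the controller to deliver KCl continuously for 90 minutes and lyse as soon as it stops. I will lower NaCl by the amount of KCl added. Each age also needs brains perfused with normal saline for 90 minutes, plus freshly dissected brains, so that I can distinguish potassium effects from chamber effects.

This timing rests on little evidence, and the peak could be later. Before using cartridges, I will run qPCR at 60, 90 and 120 minutes, choosing the earliest time when hr38 clearly exceeds controls and heat-shock transcripts no longer dominate.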